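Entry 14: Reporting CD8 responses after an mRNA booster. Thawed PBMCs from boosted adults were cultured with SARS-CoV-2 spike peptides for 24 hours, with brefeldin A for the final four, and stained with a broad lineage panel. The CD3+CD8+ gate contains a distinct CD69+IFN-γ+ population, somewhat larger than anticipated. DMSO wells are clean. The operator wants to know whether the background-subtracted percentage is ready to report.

The 24-hour culture gives IFN-γ from spike-specific cells time to activate MAIT, γδ and NK cells, which can become most of the producers. These bystanders express CD69 and respond only in peptide wells, so neither CD69 gating nor DMSO subtraction removes them. Most MAIT cells carry CD8.

Regate before reporting. Select live CD3+ singlets to drop NK cells, remove TCRγδ+ and Vα7.2+CD161-high cells, and then gate CD8 and IFN-γ. Divide by the remaining CD8 cells and subtract identically gated DMSO. If those markers are missing, repeat with about eight hours of stimulation.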